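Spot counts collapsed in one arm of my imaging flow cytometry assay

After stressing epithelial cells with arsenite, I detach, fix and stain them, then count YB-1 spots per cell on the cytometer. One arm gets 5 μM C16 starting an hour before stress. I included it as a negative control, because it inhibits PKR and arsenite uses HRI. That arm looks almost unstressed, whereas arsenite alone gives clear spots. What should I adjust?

Most people would loosen the spot mask or make fresh arsenite, but your positive control suggests both are working. The granules are probably absent. Given this way, C16 can block assembly even though eIF2α is fully phosphorylated, so arsenite's reliance on HRI does not make it an inert control.

Add HuR and a DNA dye to your panel. Both C16 and actinomycin D displace nuclear RNA-binding proteins, including HuR and TIA-1, into the cytoplasm, where they may soak up mRNA leaving polysomes. Run vehicle and C16 tubes with and without stress. Build nuclear and cytoplasmic masks, and divide mean HuR pixel intensity in the first by that in the second. Values below vehicle reveal the shift. Measure phospho-eIF2α in parallel aliquots.

A reduced ratio with sustained phosphorylation and few spots fits this effect, without proving that HuR causes it. The pattern comes from one rat kidney line, so titrate dose and preincubation time in yours and see whether granules track the ratio. For a cleaner PKR control, use knockdown.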